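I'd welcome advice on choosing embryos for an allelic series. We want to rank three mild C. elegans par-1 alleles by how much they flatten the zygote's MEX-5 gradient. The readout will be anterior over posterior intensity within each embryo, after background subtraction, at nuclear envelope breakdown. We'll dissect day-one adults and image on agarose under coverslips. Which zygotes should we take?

Differences in reporter brightness between strains would be many people's first concern, but your within-embryo ratio divides those out.

What catches my eye is that you'll put systems with different degrees of damage through one procedure, possibly while the property you're ranking is still taking shape. Damage can leave a system vulnerable to otherwise harmless handling, perhaps by removing a backup, and there is no guarantee that each will be equally vulnerable.

For you, that handling is the squeeze between pad and glass. Applied during polarity establishment, it can make a weak par-1 mutant inconsistent. This rests on experience with a single allele, and the direction is unknown, but your ranking could partly reflect how each strain responds to pressure.

Take only zygotes that did their polarizing inside the mother. Make the 2% pad and set up the microscope first, cut the worms in M9, and cover immediately, noting the time. Check straight away in transmitted light. The maternal pronucleus should already be travelling toward the paternal one, or the embryo should be further on without having passed envelope breakdown. A pair of stationary pronuclei at opposite ends isn't sufficient. Make this decision for every strain before turning on fluorescence, and when a slide has no clear qualifier, start another.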